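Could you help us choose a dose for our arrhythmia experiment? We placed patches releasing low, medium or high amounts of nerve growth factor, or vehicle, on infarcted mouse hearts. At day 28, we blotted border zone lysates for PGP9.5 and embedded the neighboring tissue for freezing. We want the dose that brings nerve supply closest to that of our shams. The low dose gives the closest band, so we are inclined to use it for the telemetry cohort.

Please hold off on choosing, because those bands cannot rank the doses. Heart muscle cells produce PGP9.5 (UCHL1), contributing something like three quarters of the total even without injury, and they are responsible for its climb after an infarct. A band near sham level could reflect lower myocyte expression in a border zone that still lacks nerves.

I would proceed this way.

1. Section and post-fix one frozen block to confirm that fibers have survived storage.
2. Label every group for PGP9.5, cardiac troponin T and tyrosine hydroxylase, keeping depth, orientation and distance from the scar consistent. Use the corresponding region in shams.
3. Build masks containing only fiber-shaped profiles outside myocytes. Spend most of your effort here, checking thresholds against muscle staining at every dose.
4. Compute fiber area ÷ myocardial area, average within each heart, and divide by the sham mean. Record myocyte size, since hypertrophy lowers density.
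5. Advance the dose nearest 1, provided the tyrosine hydroxylase fibers support that ranking.

The muscle fraction is only thinly documented, and pinning it down in your strain would take cardiomyocyte-specific knockout tissue.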